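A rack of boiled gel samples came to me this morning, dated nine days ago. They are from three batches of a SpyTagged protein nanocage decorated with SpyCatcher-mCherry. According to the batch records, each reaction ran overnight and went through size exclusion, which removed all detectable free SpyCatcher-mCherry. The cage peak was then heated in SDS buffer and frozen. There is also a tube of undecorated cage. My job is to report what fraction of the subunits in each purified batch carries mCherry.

Does the age of these tubes matter? It can when a boiled sample still contains both unreacted SpyTag and unreacted SpyCatcher. There is limited evidence that the two continue to couple in storage, possibly after refolding, which would make decoration look better than it was. With a crude, incomplete reaction I would want a freshly run sample.

These cages, though, went through the column before they were heated, and the free SpyCatcher-mCherry was removed there. Some subunits may still have an empty tag, but it has nothing to react with. The SpyCatcher already attached has used its one bond. I can therefore use the samples as they are and do the ordinary analysis.

1. I'll thaw the tubes, warm them until any precipitated SDS dissolves, mix them and spin them briefly.
2. I'll load all three batches on one gel, with a ladder and the undecorated cage to mark the position of the bare subunit. A second, lower loading of each will show whether the signal scales with the amount.
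3. After running the gel, I'll stain it with Coomassie, destain it evenly and image it without saturating the bands.
4. In each lane, I'll subtract the local background and measure the conjugate intensity, C, and the bare subunit intensity, U.
5. I'll calculate the decorated fraction as (C/Mc)/(C/Mc + U/Mu), where Mc is the conjugate's molecular mass and Mu is the bare subunit's. Dividing by mass matters because the heavier conjugate takes up more dye per molecule, so raw intensities would overstate its share.

This within-lane calculation suits purified material, since I don't need to match the loading to a reference after losses on the column. I'll report the result for each batch as its estimated fraction of decorated subunits, with the gel image attached. There is no reason to remake the samples.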